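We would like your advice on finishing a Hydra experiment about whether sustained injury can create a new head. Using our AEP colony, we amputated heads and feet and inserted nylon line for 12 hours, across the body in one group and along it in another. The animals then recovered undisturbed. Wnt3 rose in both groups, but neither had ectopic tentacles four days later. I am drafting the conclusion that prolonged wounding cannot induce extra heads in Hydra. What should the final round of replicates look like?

That conclusion would mistake the behavior of AEP for that of Hydra generally. Sustained transverse wounds produce ectopic oral structures in Basel and 105, while AEP turns on Wnt genes and builds none. Your lengthwise group also retained a regenerating oral end, which suppresses aboral heads even in responsive animals.

Build the next round around Basel and AEP handled side by side. Trim off both ends immediately before inserting the line, and leave it for 12 hours. The transverse groups can then recover. In the lengthwise groups, amputate the oral half when the line comes out and follow the aboral piece. Add impaled intact animals as negative controls and immediate-withdrawal groups to isolate duration. Record each animal's ectopic tentacles four days after wounding.

Transversely impaled Basel is your positive control. If it responds while AEP stays blank, strain background is the likely explanation. If it also fails, review your technique.

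The strain evidence is narrow and covers only transverse wounds, so report each orientation separately. Stronger inhibition in the AEP column remains a hypothesis.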